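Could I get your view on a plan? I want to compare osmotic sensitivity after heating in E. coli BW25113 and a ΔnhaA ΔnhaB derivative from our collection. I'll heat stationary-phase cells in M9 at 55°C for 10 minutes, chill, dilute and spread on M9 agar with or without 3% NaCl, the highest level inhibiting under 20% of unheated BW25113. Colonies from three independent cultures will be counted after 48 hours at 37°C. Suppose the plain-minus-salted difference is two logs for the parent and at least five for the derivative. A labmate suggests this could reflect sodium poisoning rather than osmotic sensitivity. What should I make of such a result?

I think your labmate is right, and I wouldn't read that result as greater osmotic sensitivity. NhaA and NhaB are the main sodium/proton antiporters, so you've removed most of the cell's ability to export sodium. Now, 3% NaCl is about 0.5 M, on top of roughly 0.1 M sodium already in M9. That should stop the double mutant growing even if it has never been heated. And the salt level was chosen using only the parent, so the five logs might have nothing to do with heat injury. The parent's two logs do indicate heat-induced salt sensitivity, but that doesn't give you a fair comparison.

I'd first plate unheated cells of both strains on both agars, checking that the mutant grows properly on plain M9 too. Then I'd switch to a low-sodium base and use a nonionic solute such as sucrose at matched osmolality, confirming that both strains tolerate it unheated. If the mutant still loses more colonies after heating, relative to its own unheated control, you have a case for osmotic sensitivity.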